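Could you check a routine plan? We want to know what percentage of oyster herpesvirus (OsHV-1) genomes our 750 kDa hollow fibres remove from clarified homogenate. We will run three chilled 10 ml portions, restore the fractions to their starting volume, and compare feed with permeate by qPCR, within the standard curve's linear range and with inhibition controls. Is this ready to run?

You are judging a removal step by a downstream signal, so I first asked whether that signal could be stuck at its maximum. If it were, even a large reduction would be hidden. In smooth muscle, inhibitors can cut protein phosphorylation while sparing the maximal calcium response, probably because a little kinase activity suffices.

Oyster mortality can mislead similarly. A 750 kDa membrane can pass about 5% of OsHV-1, enough to kill about as well as the feed on injection. People needing harmless permeate therefore start at 500 kDa and test infectivity.

But such masking requires a saturated readout, and yours tracks concentration. A twentyfold drop will appear as a delay of a little over four cycles. Run it as written, and report percentage genome removal as 100 × (1 − permeate concentration/feed concentration).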